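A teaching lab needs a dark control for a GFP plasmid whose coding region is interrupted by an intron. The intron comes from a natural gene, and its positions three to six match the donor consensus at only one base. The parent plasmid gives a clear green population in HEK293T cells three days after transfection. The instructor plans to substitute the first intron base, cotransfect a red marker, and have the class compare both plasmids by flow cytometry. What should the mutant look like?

The standard prediction is that changing one of the first two intron bases turns the cells dark. Its weakness is that it ignores the neighboring bases, and we can work out whether that matters here by following the signal from its source.

A cell scores positive when it makes enough GFP to cross the gate. Roughly, that amount is proportional to plasmid copies × transcripts per copy × fraction correctly spliced. Transfection makes the first term large, so darkness requires the last term to be very small.

That fraction depends partly on U1 pairing, which extends across the end of the exon and about six intron bases. When the last exon base and intron positions three to six match consensus, they probably sustain enough pairing to survive one donor substitution. Such a reporter keeps a substantial green population. Silencing it takes two hits, either both donor bases or one donor base and a flank.

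In this plasmid, positions three to six are already far from consensus. The support that would rescue a single mutant is missing, and the planned substitution supplies the second hit. The standard prediction therefore holds, and the instructor can proceed.

1. Change the first intron base and sequence the plasmid to confirm that the GFP coding region is intact.
2. Transfect equal amounts of parent and mutant into separate wells with the red marker. Include a well with the marker alone.
3. On day three, select single, live, red cells, and set the green threshold from the marker-only well.
4. Calculate 100 × cells that are both green and red ÷ all red cells, using identical gates, and record green intensity too.

Expect the mutant to sit near background. The rule for counting hits rests on one intron, so run this plate once before the class does.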